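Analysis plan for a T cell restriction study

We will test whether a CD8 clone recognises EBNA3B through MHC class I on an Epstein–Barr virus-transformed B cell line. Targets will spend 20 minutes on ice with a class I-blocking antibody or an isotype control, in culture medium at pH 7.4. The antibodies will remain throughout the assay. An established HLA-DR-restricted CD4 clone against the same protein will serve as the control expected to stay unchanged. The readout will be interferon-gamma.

Most people would compare each clone's response under blocking antibody with its response under the isotype control, expecting only the CD8 response to fall. That is the right analysis here.

A class II control becomes misleading when class I epitopes are removed with acid. In these B cell lines, 20 minutes on ice at pH 3.1 removes detectable epitopes from class II too, although the cells survive and later present again. Our targets stay at pH 7.4, and the antibody acts by binding class I. The shared time and temperature therefore give no reason to expect a loss of class II epitopes.

We will proceed as follows.

1. We will divide one target suspension between the two antibodies at equal concentrations, so that both arms begin with the same display.
2. We will plate 100,000 targets with 2,000 cells of either clone in triplicate wells. Antigen-negative targets will provide the background for each clone and antibody.
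3. We will measure interferon-gamma after 18 hours and convert readings to concentrations with the standard curve, using responses below saturation.
4. We will average replicate wells and subtract the matching background.
5. We will calculate percentage inhibition for each clone as 100 × (1 − corrected response with blocking antibody / corrected response with isotype control).
6. We will repeat the assay on three separate days and report each day's values with their mean. The independent assay will be the unit of replication.

The CD4 clone will show whether the antibody preparation suppresses T cell responses generally. Inhibition of both clones will be reported as nonspecific, and inhibition of neither as a failure to demonstrate blocking. If the CD8 response falls consistently while the CD4 response holds, we will conclude that the CD8 clone recognises its target through class I.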